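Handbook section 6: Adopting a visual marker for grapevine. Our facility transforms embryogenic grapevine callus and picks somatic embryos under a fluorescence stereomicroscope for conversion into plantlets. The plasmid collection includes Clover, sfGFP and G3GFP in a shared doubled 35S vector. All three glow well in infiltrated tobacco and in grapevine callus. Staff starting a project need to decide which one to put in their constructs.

1. Treat the tobacco and callus images as proof only that the constructs work. Equally bright variants can diverge later. In cotton, G3GFP goes pale in somatic embryos while sfGFP and Clover remain strong.
2. Regenerate all three side by side, with sfGFP as the provisional reference. The cotton ranking rests on one cultivar, and G3GFP works in some other crops, so grapevine needs its own check.
3. Keep the vector and promoter identical, and raise several independent lines each, because insertion position also affects brightness.
4. Photograph callus, embryos of matching stage and plantlet organs without changing settings. Subtract empty-vector readings from the same tissue, since autofluorescence changes with development.
5. Divide each candidate's corrected brightness by the reference's at every stage. This is the deciding comparison. A consistent decline after differentiation points to the variant, since a bright reference shows that the promoter works there. If everything dims, examine the promoter or tissue.
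6. Check dim material by PCR and western blot, because it may still contain both transgene and protein.
7. Adopt a variant that stays visible at the stage you pick.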